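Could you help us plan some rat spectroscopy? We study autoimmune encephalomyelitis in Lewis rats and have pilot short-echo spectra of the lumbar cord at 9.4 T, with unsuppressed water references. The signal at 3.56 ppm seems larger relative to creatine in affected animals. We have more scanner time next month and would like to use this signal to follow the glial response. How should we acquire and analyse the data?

The most important decision is to fit glycine alongside myo-inositol from the beginning. In mouse lumbar grey matter, glycine appears to be the main contributor at 3.56 ppm, and leaving it out can inflate myo-inositol. Integration will not help, because their separation, about 15 Hz at your field, is smaller than a typical cord linewidth. The mouse evidence is narrow, so test whether it carries over to your rats.

1. Position every voxel in the same grey matter region, since glycine content depends on the tissue sampled. Set the echo time near 14 ms and discard scans with water lines broader than about 28 Hz.
2. Use a basis matched to your sequence, with both compounds, and fit out to 4.2 ppm so that myo-inositol's 4.06 ppm resonance helps constrain it.
3. Remove glycine, fit again and inspect the residuals from 3.45 to 3.65 ppm. Do likewise with hippocampal spectra. If rats resemble mice, glycine will clearly benefit only the cord fit.
4. Keep estimates whose Cramér-Rao bounds are about 15% or less, and state how many rats qualify per group. Myo-inositol may be the one that mostly fails, leaving its change undetermined.
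5. Scan phantoms of each compound, and a few rats, at an echo time near 30 ms as well. Coupling suppresses myo-inositol there, whereas the glycine singlet weakens but persists.
6. Use your water references to verify that creatine is steady before comparing ratios.

Credit a rise to myo-inositol only if its other resonances increase too. If glycine accounts for it, describe altered amino acid metabolism accompanying inflammation. To establish a glial response, stain the scanned segments for astrocytes and microglia, because this peak cannot demonstrate one by itself.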